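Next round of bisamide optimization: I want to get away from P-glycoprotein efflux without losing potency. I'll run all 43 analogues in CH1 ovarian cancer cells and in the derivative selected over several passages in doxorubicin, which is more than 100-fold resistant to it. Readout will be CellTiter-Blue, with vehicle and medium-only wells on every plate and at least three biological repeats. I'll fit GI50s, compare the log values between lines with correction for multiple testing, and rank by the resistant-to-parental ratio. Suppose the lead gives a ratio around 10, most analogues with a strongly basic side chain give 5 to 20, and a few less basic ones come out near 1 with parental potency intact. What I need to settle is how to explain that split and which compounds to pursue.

If this screen sent you towards the wrong compounds, the likeliest blind spot would be the resistant line itself. Doxorubicin selection can alter topoisomerase II, apoptosis or other transporters, and your plate controls cannot identify the mechanism. However, a topoisomerase change should not protect against unrelated bisamides, and a general survival advantage should shift the whole series. Your equally potent analogues with ratios near 1 argue against both. To mislead you, the alternative would have to give 5- to 20-fold protection specifically against the more basic compounds.

Increased lysosomal trapping could follow basicity, so it is the more credible rival. Still, it would need to be very large to explain those shifts alone. P-glycoprotein is a common cause of such strong doxorubicin resistance and favours lipophilic cations, so it accounts for both observations more readily.

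Different growth rates or resazurin reduction could also shift the GI50s, but normalizing each line to its own vehicle handles signal differences, and the ratios near 1 leave little room for a large general bias.

I would read the split as basicity-dependent P-glycoprotein efflux, with the less basic analogues largely escaping it while retaining activity. Pursue those with ratios near 1 and intact parental potency, choosing among them on solubility and metabolic stability, since lowering basicity can cost solubility. To confirm the attribution, test the lead and your shortlist with a P-glycoprotein inhibitor such as zosuquidar. The lead's ratio should collapse towards 1, while the shortlisted compounds barely move.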